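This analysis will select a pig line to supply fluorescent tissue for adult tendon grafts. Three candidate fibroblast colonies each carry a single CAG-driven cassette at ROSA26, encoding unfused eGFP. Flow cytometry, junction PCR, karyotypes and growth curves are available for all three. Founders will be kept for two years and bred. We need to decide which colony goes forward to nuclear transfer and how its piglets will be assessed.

Strong CAG expression is a concern in long-lived pigs when the product is H2B-eGFP. That chromatin-bound fusion is associated with neurodegeneration at three to five months, probably through excess dose, and is better expressed from the endogenous ACTB transcript. Our cassette encodes free eGFP, which pigs tolerate under CAG. We will therefore keep the construct and apply standard selection criteria.

Colonies will first be excluded for an incorrect junction, an abnormal karyotype or poor growth. For the remainder, we will gate on live single cells, set the positive threshold with unmodified fibroblasts, and report the positive fraction and median intensity at identical instrument settings. Among uniformly positive colonies, the brightest will go forward, because strong signal helps distinguish grafted cells from tendon autofluorescence. The runner-up will be frozen as a reserve.

Piglets will be genotyped from ear tissue, and tendon fluorescence will be compared with wild-type controls in fixed frozen sections. Animals will receive routine veterinary care and enter breeding at the customary age, with carrier frequency reported for each litter.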